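Turning something up can improve a result at first and then worsen it, as a secondary effect catches up. Today I read about DNA amplification in which uracil creates docking sites for a light-up dye. Over a long run, about 1% uracil can outshine much larger fractions, probably because closely spaced labels quench each other and loosen the duplex. What carries over is that I cannot extend a trend just because I understand its beginning.

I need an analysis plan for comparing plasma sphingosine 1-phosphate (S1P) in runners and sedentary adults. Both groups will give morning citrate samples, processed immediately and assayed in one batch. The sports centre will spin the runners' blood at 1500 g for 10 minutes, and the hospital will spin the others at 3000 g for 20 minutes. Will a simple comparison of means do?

One group's samples get a stronger dose of processing, and stronger may mean beyond the turning point. Spin intensity is my uracil fraction, and removing S1P-rich platelets is the early gain. The late penalty, by a quite different and unproven route, may be leakage from packed erythrocytes. I could credit running with a lower S1P that really reflects the centrifuges.

Twenty minutes at 2000 g or more can raise citrate plasma S1P slightly, but I should expect the sports centre to read lower only if counts show that its platelets are gone. Other laboratories' findings conflict, so I must check ours. I will ask both sites to use 1500 g for 10 minutes and count platelets. Failing that, I will split fresh blood between their procedures, calculate exp(mean(ln(moderate/hard))) with a confidence interval, and multiply the hospital mean by it, carrying that uncertainty into the comparison.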